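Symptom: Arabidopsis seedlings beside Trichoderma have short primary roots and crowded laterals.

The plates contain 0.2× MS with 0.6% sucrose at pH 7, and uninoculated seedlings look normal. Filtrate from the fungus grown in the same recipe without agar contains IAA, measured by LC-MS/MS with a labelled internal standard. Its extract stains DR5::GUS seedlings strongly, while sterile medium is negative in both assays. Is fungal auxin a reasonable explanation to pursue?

Results like these arise when a fungus releases IAA into its medium, since added auxin slows primary root elongation and promotes branching.

Evidence of production can mislead when it comes from rich broth, because a strain that makes IAA there may yield none detectable in dilute plant medium. Here the filtrate came from the recipe used for the seedlings. Mass spectrometry has identified the compound, and the extract is active. Take the result at face value and proceed with the usual tests of cause.

1. Grow uninoculated seedlings on a series of pure IAA concentrations bracketing the measured value, with a solvent control.
2. Compare their primary root length and laterals per centimetre with those of inoculated seedlings, treating each plate as a replicate.
3. Repeat the co-culture with an auxin-response mutant beside the wild type, comparing each with its own uninoculated control.

If IAA reproduces the phenotype and the mutant responds less, report that fungal auxin probably contributes. Other fungal products may act alongside it.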